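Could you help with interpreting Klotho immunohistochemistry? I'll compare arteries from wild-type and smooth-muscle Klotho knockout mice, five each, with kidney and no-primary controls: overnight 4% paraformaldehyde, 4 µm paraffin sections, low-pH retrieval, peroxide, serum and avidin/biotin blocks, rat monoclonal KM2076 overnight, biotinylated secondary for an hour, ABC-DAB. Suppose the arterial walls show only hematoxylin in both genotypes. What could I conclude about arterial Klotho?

Provided your kidney sections show the expected distal tubule staining, you could conclude that Klotho is undetectable in these arterial walls by this method.

Epitope masking or failure to recognise mouse Klotho would also give blank arteries, but either should blank the identically processed kidney too. KM2076 recognises the mouse protein, and there is little reason for routine fixation and retrieval to hide its epitope only in arteries. Positive tubules with a clean no-primary control therefore settle that concern.

With no wild-type signal to lose, the knockouts should look the same. Kidney is rich in Klotho, so trace arterial amounts remain possible, but the result argues against substantial expression in smooth muscle.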